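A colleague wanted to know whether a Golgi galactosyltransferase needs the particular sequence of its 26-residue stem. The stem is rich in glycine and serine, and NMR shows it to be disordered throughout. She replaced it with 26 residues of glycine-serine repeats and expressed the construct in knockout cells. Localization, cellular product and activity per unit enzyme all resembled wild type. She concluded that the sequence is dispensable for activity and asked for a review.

Most people would first try a linker with the native residue count, and here that choice is sound. It misleads when a flexible chain replaces a helix, because maximum reach rises from about 1.5 to 3.5 Å per residue. An overlong linker can then lose activity that one half as long would keep, so several lengths are needed. Her stem was already flexible, so equal counts give comparable geometry, and the replacement works. Her conclusion stands for these expression conditions, and she can write it up without further constructs.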